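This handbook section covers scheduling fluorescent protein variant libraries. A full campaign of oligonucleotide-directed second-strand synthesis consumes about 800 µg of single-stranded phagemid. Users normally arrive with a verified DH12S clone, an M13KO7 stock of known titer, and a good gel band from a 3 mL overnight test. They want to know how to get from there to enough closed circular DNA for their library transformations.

1. Start from uninfected cells. Expanding the successful test culture may give no template, because production follows the cells originally infected and can vanish on dilution.
2. Prepare three or four 2 L baffled flasks, each holding 200 mL of selective 2xYT. A good flask can exceed 300 µg, whereas overfilled ones aerate poorly.
3. Shake at 37 °C until OD600 reaches 0.6. This wait matters most, as infecting at 0.05–0.1 would leave the campaign several-fold short.
4. Give each flask about 3 × 10¹¹ pfu. This infects nearly all cells, so more is wasted.
5. Allow 30 minutes at rest and 90 minutes shaking for infection and resistance to develop. Add kanamycin to 75 µg/mL and continue overnight at that volume.
6. Examine proteinase K-digested particles on a gel before booking transformations. Results elsewhere are inconsistent, so include small early-infected and diluted controls on your first run.
7. Collect particles with PEG, lyse them with SDS, neutralize, clarify, and purify by anion exchange before synthesis. Silica-purified template tends to give nicked or linear products.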